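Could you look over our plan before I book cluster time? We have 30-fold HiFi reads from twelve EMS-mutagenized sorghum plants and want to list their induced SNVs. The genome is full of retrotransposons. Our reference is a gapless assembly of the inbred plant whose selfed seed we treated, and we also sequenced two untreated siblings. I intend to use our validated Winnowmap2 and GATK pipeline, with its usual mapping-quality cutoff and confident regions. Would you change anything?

I would run it as planned. Those safeguards fail when a plant carries sequence that its reference lacks. The resulting reads settle confidently on related repeats, even within trusted regions, and create false SNVs. With such material, I would expect better F1 from minimap2 and would test simulated reads filtered by origin.

Your reference, however, is the complete genome of the inbred parent, and EMS mainly changes single bases. Essentially every read has a correct destination. Keep Winnowmap2 and your current filters, and subtract variants shared with the untreated siblings.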